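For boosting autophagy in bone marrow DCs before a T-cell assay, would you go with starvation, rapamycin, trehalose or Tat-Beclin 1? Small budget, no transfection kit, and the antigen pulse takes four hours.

I'd use rapamycin, since it's cheap and works in complete medium throughout your pulse.

1. Give 100 nM for two hours beforehand and during the pulse, alongside a DMSO control.
2. Wash three times, because carryover suppresses T cells. Rapamycin-treated B-cell lines can stimulate less well even after washing. DCs may differ, so include subsaturating peptide with and without drug. Attribute to processing only changes that differ from this control and aren't explained by uptake.
3. Confirm flux once by LC3-II blot, with and without 100 nM bafilomycin for the final two hours, in separate wells.

Two hours in EBSS before the pulse is a nearly free second method, worth including because rapamycin's induction can be modest, though starvation also alters antigen uptake. Tat-Beclin 1 needs no transfection and avoids inhibiting mTOR, but costs more. I'd skip trehalose, which usually needs overnight treatment and can impair lysosomal function.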